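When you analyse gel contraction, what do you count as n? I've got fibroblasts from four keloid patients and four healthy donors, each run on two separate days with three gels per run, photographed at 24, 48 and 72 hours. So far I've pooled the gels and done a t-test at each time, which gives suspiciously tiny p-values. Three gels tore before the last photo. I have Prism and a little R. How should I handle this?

Your n is the number of donors, so four per group. Gels and repeat days are technical replicates, and pooling them treats 24 related measurements as independent, which is why the p-values are so small.

I'd do this in Prism:

- Express each gel as a percentage of its starting area. Average the gels within each run, then average the two runs, giving one value per donor per time.
- Use a Grouped table with times as rows, keloid and healthy as the two datasets, and one subcolumn per donor.
- Run a two-way repeated-measures ANOVA with time as the repeated factor and the Geisser-Greenhouse correction. The group effect tests overall contraction, and the interaction tests whether the time courses differ.
- Use Šídák's correction if you need comparisons at each time.

For the torn gels, keep the measurements from before they tore and average the remaining gels at 72 hours. Report the exclusions and check which group they came from, since losing the most contractile gels could bias the result. Rerunning with only the 24 and 48 hour data is a useful check. If all three came from one run, use that donor's other run throughout, or use a mixed model.

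In R, a mixed model handles the uneven numbers directly. With lmerTest loaded, time as a factor and unique IDs for every donor, run and gel, use:

`lmer(area ~ group * time + (1|donor) + (1|donor:time) + (1|run) + (1|gel), data = d)`

It should give much the same answer, so Prism is enough here.

Plot each donor's values and report the group difference with its 95% confidence interval. Expect much larger p-values, and bear in mind that four per group will only reliably detect a large effect, so a non-significant result doesn't show that the groups are alike. If you need more power, extra donors will help far more than extra gels.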